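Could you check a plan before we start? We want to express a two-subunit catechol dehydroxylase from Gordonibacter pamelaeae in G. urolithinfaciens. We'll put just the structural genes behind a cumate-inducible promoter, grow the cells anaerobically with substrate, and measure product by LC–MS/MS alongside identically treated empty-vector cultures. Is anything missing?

Background from the host's own dehydroxylases is the natural concern, and your empty-vector cultures will measure it.

I did pause over moving structural genes alone. That fails when an enzyme relies on dedicated partners which the recipient cannot provide. Eggerthella's three-subunit dopamine dehydroxylase is such a case: in your host it needs five accessory genes, some probably for maturation or electron transfer, and two have annotations that nobody would pick out. For enzymes of that type, one transfers the entire co-induced cluster.

Yours, however, is the two-subunit Gordonibacter type, going into another Gordonibacter. These enzymes can be expressed there without bringing such accessory sets along, so the small insert is the appropriate design. Clone the two genes as planned, induce with cumate, and compare product formation with the empty-vector control.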